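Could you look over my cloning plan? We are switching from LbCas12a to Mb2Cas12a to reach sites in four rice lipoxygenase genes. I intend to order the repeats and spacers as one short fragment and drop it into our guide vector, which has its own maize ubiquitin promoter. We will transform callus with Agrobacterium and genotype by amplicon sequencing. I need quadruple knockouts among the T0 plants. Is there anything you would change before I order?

I would change the fragment. Cas12a does cut its own arrays, yet a compact one can leave most regenerated rice plants with an intact allele somewhere. A dedicated promoter and a ribozyme at each end do not reliably fix that, and I would not count on switching enzymes to fix it either.

1. Order four units, each containing a hammerhead ribozyme, one crRNA and an HDV ribozyme.
2. Assemble them in tandem by Golden Gate behind your guide vector's ubiquitin promoter.
3. Keep Mb2Cas12a under a separate strong Pol II promoter. High efficiency depends on having both this separation and the individual ribozymes.
4. Call every target wild type, monoallelic, biallelic or chimeric, and calculate f, the share of lines biallelic at all four.
5. Raise at least ln(0.05)/ln(1-f) lines for a 95% chance of one such plant.

A majority of fully biallelic lines is a reasonable hope, but evidence for this enzyme is thin and experience across labs is mixed. Measure f on 30 or more independent lines, particularly if you culture below 32 °C.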